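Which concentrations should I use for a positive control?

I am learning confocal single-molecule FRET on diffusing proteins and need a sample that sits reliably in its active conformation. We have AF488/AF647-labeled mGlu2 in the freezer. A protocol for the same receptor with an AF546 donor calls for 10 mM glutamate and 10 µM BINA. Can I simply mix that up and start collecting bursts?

Keep the glutamate, but cut BINA to 1 µM. Your protocol assumes green excitation, and at the 488 nm needed for AF488, BINA adds fluorescence that can drown bursts beyond the help of background subtraction. With glutamate saturating, 1 µM should still reorient mGlu2 fully while letting individual bursts stand out.

Support for this is thin, so test it yourself. Record protein-free blanks with and without BINA, and make sure they fall well short of your burst threshold. Then check that an AF546 reorientation sensor shows equal active fractions at both concentrations.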